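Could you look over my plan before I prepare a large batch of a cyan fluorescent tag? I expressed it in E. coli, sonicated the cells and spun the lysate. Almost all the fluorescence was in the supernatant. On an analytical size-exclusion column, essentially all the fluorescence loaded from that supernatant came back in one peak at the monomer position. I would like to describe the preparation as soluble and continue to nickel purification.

A supernatant glows because of whatever fluorescent material stays up during the spin. That includes dissolved molecules, but it can also include bright aggregates that sonication has dispersed. When the spin is the only evidence, a poorly soluble protein can therefore pass as soluble, and extraction in a mild detergent such as B-PER, without sonication, is the better guide. Labs report mixed experience with that effect, so it needs checking for each protein, either by lysing a split culture both ways or by sizing the extracted material.

Your column run has supplied that check. Dispersed aggregates would have eluted early or been trapped, lowering recovery. You recovered essentially everything at the monomer position, so they do not explain your signal.

Call this preparation soluble and go ahead. Grow the large batch under the same conditions, sonicate on ice, clarify the lysate and load the nickel column. Wash and elute as usual, then assess purity by SDS-PAGE. You have no reason to change your lysis method.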